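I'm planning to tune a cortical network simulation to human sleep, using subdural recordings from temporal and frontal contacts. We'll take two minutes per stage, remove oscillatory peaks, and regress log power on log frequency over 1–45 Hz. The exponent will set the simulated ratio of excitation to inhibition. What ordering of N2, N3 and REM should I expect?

Your regression settles one property of the curve without measuring it, namely that it is straight. Fits make up for a mistaken setting by moving whatever they can, often to quite believable values. In muscle MRI, for instance, a preset water diffusivity that is probably too high yields fibre diameters that are too small but still look realistic.

Here the preset is a knee, or bend, at zero frequency. Real intracranial knees move with stage, and a lower one leaves more of your range sloping downward. Expect your line to be steepest in N3, then N2, then REM. Your simulation would turn that into a progression of inhibition that the data don't establish.

Allow a knee and you should find nearly the same exponent in all three stages, although exact equality is unproven. The steep REM slope often seen at 30–45 Hz doesn't carry over either. What changes is knee frequency, which is much lower in N3. Fit log10 P = b − log10(k + f^χ), confirm that it beats the line on the Bayesian information criterion, and check that the knees lie within range. Use k^(1/χ) as your main tuning target.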